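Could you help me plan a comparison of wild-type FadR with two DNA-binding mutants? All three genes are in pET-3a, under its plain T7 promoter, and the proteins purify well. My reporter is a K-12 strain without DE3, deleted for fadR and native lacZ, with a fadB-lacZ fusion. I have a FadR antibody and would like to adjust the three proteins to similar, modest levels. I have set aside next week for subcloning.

Go ahead with the subcloning. It can be an unnecessary step when a gene sits in a high-copy T7lac vector, because such plasmids can give modest, IPTG-dependent expression even without T7 polymerase. Your pET-3a has no lac operator at its promoter, however, and your host has no inducible T7 polymerase. Any background expression would therefore be outside IPTG control, leaving you no way to match the proteins.

1. Move all three genes into an inducible vector recognized by host polymerase, such as a low-copy tac plasmid carrying lacIq. Keep the ribosome-binding site identical and sequence the inserts.
2. Transform the reporter and grow each strain across a range of inducer concentrations.
3. Collect cells at one density and probe equal amounts of total protein with your antibody.
4. Select concentrations that give comparable FadR bands, then measure β-galactosidase alongside empty vector under the same conditions.

If one mutant cannot be brought to the level of the others, don't attribute its weaker repression to DNA binding alone.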